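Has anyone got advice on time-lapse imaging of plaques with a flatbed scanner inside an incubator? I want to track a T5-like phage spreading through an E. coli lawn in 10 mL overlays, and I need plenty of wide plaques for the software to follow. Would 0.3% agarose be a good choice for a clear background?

Agar will serve you better. At that percentage, agarose halves plaque width or worse, and costs about a third of the count. Its stronger gel restraining the phage is the more probable reason for the shrinkage, though agar's minerals or charged polysaccharides could instead be aiding attachment or spread. Ordinary 0.5-0.75% agar loses even more plaques and also keeps them small.

The general choice is 0.3% agar, but 0.2% gives about twice the width with similar counts. For tracking, pour 0.2% agar over a 1.5% base and allow extra setting time before scanning.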